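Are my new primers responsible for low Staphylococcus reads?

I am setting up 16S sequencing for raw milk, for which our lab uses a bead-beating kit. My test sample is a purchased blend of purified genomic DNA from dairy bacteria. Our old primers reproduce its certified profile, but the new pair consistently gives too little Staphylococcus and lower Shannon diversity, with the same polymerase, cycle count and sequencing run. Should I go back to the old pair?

Yes. Similar losses can occur despite good yields when intact milk bacteria are only bead-beaten. There, you would first digest with lysozyme plus mutanolysin, then proteinase K, for 30 minutes apiece, and choose beating intensity by accuracy on a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium. That benefit varies between labs, so verify it on split milk samples when you reach that stage.

Your blend, however, is already purified DNA, with no walls to break. Lysis cannot explain the difference, so your reading stands. Return to the old primers.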